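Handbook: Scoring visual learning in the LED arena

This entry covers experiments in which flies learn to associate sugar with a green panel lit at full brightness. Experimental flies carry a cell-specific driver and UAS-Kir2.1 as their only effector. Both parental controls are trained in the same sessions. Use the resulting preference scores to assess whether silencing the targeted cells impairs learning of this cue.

1. Check the effector. With opsins, effects seen in dim light can vanish in bright light, so nulls need testing at lower intensities. Kir2.1 suppresses activity independently of light, so that concern does not apply.
2. Keep the standard brightness, because dimming would change the cue without adjusting the silencing.
3. Subtract each parental mean from the experimental mean and give confidence intervals, which show how large a deficit remains plausible.
4. Interpret as usual. With silencing confirmed, narrow intervals around zero indicate no meaningful impairment in this task.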